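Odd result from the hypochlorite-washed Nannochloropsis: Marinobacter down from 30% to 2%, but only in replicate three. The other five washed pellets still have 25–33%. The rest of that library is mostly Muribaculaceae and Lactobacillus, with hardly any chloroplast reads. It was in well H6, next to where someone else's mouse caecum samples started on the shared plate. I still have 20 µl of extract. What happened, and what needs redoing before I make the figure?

That library is almost certainly contaminated with mouse caecum material. Muribaculaceae and Lactobacillus are typical mouse gut taxa, and the missing chloroplast reads suggest your sample was swamped or replaced, so the Marinobacter drop isn't evidence that the wash worked.

Spillover from the neighbouring well is likeliest, followed by a swap or index misassignment. Check the sample sheet and look for your algal profile among the mouse libraries, since a labelling error may need only reassignment.

Otherwise, re-amplify and resequence 2 µl of your extract alongside a good replicate and a no-template control. If gut taxa persist, the extract itself is contaminated, so re-extract any spare pellet or drop it.

You can make the figure now with the other five, after checking them for mouse taxa. State the exclusion in the legend.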